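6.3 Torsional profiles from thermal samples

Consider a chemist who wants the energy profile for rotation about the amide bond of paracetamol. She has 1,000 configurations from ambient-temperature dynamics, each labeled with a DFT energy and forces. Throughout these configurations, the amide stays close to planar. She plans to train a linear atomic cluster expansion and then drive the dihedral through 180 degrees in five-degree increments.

Her energy zero will affect the profile's shape. Since interactions disappear at large separation, referencing to the training mean leaves the molecule effectively unbound. The twisted amide may then fall in energy where a barrier belongs, despite marginally better test scores.

She should hold the one-body terms at the free-atom energies E0(Z), calculated in their ground spin states with identical DFT settings. She then fits forces and E_total − Σ N_Z E0(Z), where N_Z is each element's count, allowing no further offset. Because the supporting evidence is modest, a DFT scan should confirm the result.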